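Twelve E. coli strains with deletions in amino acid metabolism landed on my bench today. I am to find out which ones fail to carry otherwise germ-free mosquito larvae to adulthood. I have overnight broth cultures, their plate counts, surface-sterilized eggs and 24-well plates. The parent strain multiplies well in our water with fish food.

Each adult I count will have grown on fish food, bacteria I added and bacteria that grew in the well. At 10⁸ CFU/mL, the added cells are probably a meal in themselves, and a real defect can vanish. I will therefore start all twelve near 10³ CFU/mL, provided the parent supports reliable development there, so that the bacteria must build their biomass from the larval diet. To catch poor growers, I will plate water and washed larvae. Parallel wells at 10⁸ will show whether a heavy dose rescues any defect.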